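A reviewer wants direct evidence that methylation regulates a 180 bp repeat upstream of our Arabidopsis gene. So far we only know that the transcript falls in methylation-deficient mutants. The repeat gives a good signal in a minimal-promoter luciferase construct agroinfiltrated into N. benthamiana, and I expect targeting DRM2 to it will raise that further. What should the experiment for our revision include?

Make targeted demethylation the centerpiece. N. benthamiana may methylate your repeat on arrival, in which case the increase you expect has already happened and DRM2 could give a false negative.

First, recruit the human TET1 catalytic domain through dCas9, using one guide per patch. Cover the center as well as each edge, because the effect seems to have a short reach. Keep DRM2 as a parallel arm in case the repeat escapes host methylation.

Next, supply controls for binding and specificity: inactive versions of both enzymes, dCas9 by itself, a scrambled guide, the bare minimal promoter and an element known to ignore methylation.

For each leaf, take log(targeting/scrambled) with active TET1 and subtract the corresponding value with inactive TET1. Test that difference against zero across plants. Your hypothesis predicts a negative value, whereas a positive one indicates repression by methylation.

Finally, show bisulfite data from targeted and scrambled patches, since host methylation in this assay is still an inference from little evidence. Should the repeat prove saturated, attempt the gain experiment with dCas9-MQ1(Q147L) in budding yeast. It offers an unmethylated start, though it may lack a plant factor your repeat needs.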